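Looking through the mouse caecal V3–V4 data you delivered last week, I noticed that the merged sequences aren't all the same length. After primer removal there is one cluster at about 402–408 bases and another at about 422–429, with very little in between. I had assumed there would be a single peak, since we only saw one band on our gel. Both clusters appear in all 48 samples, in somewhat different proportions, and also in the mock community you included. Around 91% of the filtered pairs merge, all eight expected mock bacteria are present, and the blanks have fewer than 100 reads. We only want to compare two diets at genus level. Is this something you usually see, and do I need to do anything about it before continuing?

Yes, this is normal for V3–V4, and you can carry on with your analysis. The region naturally differs in length between bacterial groups, mostly within V3. In mouse caecum, the shorter cluster is typically dominated by Lachnospiraceae, Ruminococcaceae and related Clostridia, while the longer one includes Bacteroidota, such as Muribaculaceae, and lactobacilli. A difference of about 20 bases is too small to resolve on a routine agarose gel, hence your single band.

The proportions vary because your mice carry different amounts of those groups. Seeing both clusters in the mock, along with all eight expected members, 91% merging and nearly empty blanks, gives no reason to suspect a technical problem.

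Just make sure any length filter keeps both clusters. A window of about 390–440 bases would do, whereas selecting one peak would remove real taxa. There is also no need to trim the merged sequences to a common length. If you ever reprocess the raw reads, keep the two truncation lengths totalling at least 450 bases after primer removal, so the longer group still merges.

You can now aggregate to genus and compare the diets, accounting for cage if the mice were housed together, since cage mates tend to share their microbiota.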